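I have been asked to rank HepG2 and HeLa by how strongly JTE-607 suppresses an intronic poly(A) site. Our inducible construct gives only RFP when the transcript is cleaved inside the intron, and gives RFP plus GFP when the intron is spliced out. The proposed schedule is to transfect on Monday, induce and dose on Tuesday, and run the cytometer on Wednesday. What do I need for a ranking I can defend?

I should integrate the construct with piggyBac before comparing the lines. HepG2 responds more strongly to JTE-607 than HeLa, but transient delivery conceals much of that difference, with intronic reporters as well as tandem ones. Wednesday's curves could both look convincing and still sit misleadingly close together. Seeing inhibition in each line would tell me nothing about whether the distance between them was right.

Here is one workable schedule.

First, I will put the cassette between piggyBac ends, with rtTA and hygromycin resistance supplied. I will also build a version without the intronic poly(A) site, so that I can see colour changes unrelated to cleavage there.

Next, I will co-transfect each construct with transposase into each line. I want several independent pools, since a single pool cannot reveal variation from insertion sites or selection.

A day later, I will start hygromycin B at 400 µg/mL and continue for at least 4 days. A parallel well without transposase will show when cells carrying only unintegrated plasmid have died off.

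Then I will induce with 2 µg/mL doxycycline and add 0, 0.1, 1 or 10 µM JTE-607. After 24 hours, I will gate live cells positive for both colours and calculate log2(RFP/GFP). Higher values mean more intronic cleavage. For each pool, I will subtract the untreated value from the value at each dose, and compare those shifts with the control construct's.

Finally, I will measure endogenous isoform ratios by RT-qPCR in treated and untreated cells of both lines. I am looking for agreement in direction, and I will not quote the reporter gap as the size of the difference at native genes.

I will ask for the extra time to make pools, and submit the ranking once the pools and the endogenous RNA agree.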